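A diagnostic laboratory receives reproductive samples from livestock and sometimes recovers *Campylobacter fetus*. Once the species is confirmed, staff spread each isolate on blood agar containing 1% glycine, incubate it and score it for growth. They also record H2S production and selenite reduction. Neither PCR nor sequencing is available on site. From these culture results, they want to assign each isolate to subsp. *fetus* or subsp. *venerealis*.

Let T be the highest glycine concentration an isolate tolerates. Growth at concentration c tells us only that T ≥ c.

The customary plate thus establishes T ≥ 1.0%. Yet *venerealis* can have T as high as 1.1%, so either subspecies can pass. H2S and selenite cannot break the tie, because biovar intermedius matches *fetus* in both. It follows that identifying *fetus* requires **T > 1.1%**.

To locate T, bracket that boundary with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v). Neighboring levels can differ by just 1 g/L, so include blood when calculating the volume. Inoculate duplicates at McFarland 1, incubate microaerobically at 36–37°C for about three days, and note the highest level showing clear growth.

With both biochemical reactions positive, T > 1.1% indicates *fetus* and T ≤ 1.1% indicates intermedius. With both negative, T ≤ 1.1% indicates classical *venerealis*. Repeat or refer anything else.

The boundary has limited support and this spacing is unvalidated, so check them with genotyped strains of all three kinds. Treat identifications as presumptive, and refer suspected *venerealis* for genetic confirmation.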